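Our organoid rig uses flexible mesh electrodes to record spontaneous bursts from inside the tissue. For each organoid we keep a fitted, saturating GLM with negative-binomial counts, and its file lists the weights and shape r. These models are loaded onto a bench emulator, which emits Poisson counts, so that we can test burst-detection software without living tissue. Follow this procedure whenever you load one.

1. Load the weights unchanged, because a Poisson refit will probably leave very few bursts.
2. Draw an independent g from Gamma(shape r, scale 1/r) per channel and bin, and emit Poisson(gλ) for model mean λ. This restores the silent runs that appear to end saturated bursts. Without it, expect bursts to keep coming often but to drag on, since the extra noise matters little for starting them.
3. Log burst lengths and spacing with g enabled and with g = 1, because the effect is thinly documented and its size is unknown.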